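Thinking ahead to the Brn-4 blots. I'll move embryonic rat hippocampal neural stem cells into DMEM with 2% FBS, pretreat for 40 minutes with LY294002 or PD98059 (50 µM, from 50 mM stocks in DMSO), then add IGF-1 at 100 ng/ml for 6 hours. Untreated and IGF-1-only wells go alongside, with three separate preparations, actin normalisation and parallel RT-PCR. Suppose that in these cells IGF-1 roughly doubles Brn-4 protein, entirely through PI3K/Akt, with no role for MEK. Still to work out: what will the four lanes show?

Relative to untreated cells and normalised to actin, the Brn-4 bands should be roughly 1 for untreated, 2 for IGF-1 alone, 1 for LY294002 plus IGF-1, and 2 for PD98059 plus IGF-1.

LY294002 at 50 µM, added 40 minutes ahead, will block PI3K before IGF-1 can activate Akt, removing the whole increase. That lane could dip a little below untreated if basal PI3K activity in 2% serum supports some Brn-4 expression. PD98059 blocks MEK activation, which contributes nothing here, so the doubling remains.

Only the inhibitor wells receive DMSO, so could solvent account for the lost induction? Diluting 50 mM to 50 µM gives 0.1% DMSO, which is very unlikely to erase a twofold response in under seven hours. Both inhibitor lanes also contain the same amount, so full induction with PD98059 will show that the solvent is not responsible for the drop with LY294002.

The RT-PCR should follow the same pattern if the increase comes from more transcript. Across the three preparations, I expect the blots to read low, high, low, high.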